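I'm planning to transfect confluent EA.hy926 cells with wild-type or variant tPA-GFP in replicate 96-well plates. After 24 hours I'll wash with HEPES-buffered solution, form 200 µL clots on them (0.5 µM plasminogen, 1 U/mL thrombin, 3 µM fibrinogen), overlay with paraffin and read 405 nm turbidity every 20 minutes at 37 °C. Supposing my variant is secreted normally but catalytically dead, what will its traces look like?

EA.hy926 cells make some tPA of their own, and you are supplying plasminogen, so a dead variant does not mean zero plasmin. However, these cells also secrete PAI-1 in considerable excess, and your wash removes accumulated soluble activator. The little active enzyme remaining should lyse a 200 µL clot far more slowly than overexpressed wild-type tPA-GFP does. An inactive variant might tie up some PAI-1, but it would also compete for fibrin, so I would not expect that to mimic wild-type lysis.

Your variant's traces should therefore rise as fibrin forms, mostly within the first reading or two, and then stay on a high plateau, much like untransfected or GFP-only wells. They may drift down late in a long run as endogenous activity accumulates. Wild-type wells should reach a similar initial turbidity and then fall towards baseline much earlier. The variant's time to 50% lysis will be much longer, or will not be reached during the recording, despite normal secretion.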